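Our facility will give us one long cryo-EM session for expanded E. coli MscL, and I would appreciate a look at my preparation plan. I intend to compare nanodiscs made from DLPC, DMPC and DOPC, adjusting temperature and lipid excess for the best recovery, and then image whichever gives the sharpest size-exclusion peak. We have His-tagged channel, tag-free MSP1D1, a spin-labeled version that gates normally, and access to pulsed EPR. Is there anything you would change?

Change both the panel and how you pick the winner. All three lipids could give beautiful discs of closed channels, because thinness in bulk is an unreliable guide in nanodiscs.

Most importantly, add DSPC, keeping DOPC as the control. Despite its long chains, DSPC favors flattened MscL when assembled well below its melting point of about 55 °C. Solubilize it with 20 mM cholate and 0.05% DDM, and use channel, scaffold and lipid at 1:1:80 by moles. Allow 40 minutes on the bench and a night with detergent-adsorbing beads at 4 °C, followed by nickel capture.

Accept modest recovery. The discs may work by being short of lipid, so heating or topping up could undo the benefit, although this is untested.

Next, rank samples by DEER. With the measured distribution P and simulated closed distribution Q each summing to one, compute Σ√(PQ) and the area between their cumulative curves. Give the session to the condition that repeatedly lowers the first and raises the second relative to DOPC. Expect mixed, partly opened particles, and begin classification without symmetry.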